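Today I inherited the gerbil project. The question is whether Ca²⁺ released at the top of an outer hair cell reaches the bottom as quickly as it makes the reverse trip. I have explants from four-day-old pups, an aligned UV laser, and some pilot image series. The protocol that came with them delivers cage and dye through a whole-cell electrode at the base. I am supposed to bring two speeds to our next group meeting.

Known concentrations appeal to me, but that electrode keeps adding fresh chelator. It probably absorbs incoming Ca²⁺, and patching can both slow spread severalfold and fake a directional preference.

So I will load by incubation with NP-EGTA AM and Fluo-4 AM, 20 µM apiece, and flash cells that no pipette has touched. Each speed will be the slope of distance versus half-rise time, taken from comparable responses in a shared batch. The evidence behind this concern is modest, so I will check whether any asymmetry in the pilots survives in intact cells.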